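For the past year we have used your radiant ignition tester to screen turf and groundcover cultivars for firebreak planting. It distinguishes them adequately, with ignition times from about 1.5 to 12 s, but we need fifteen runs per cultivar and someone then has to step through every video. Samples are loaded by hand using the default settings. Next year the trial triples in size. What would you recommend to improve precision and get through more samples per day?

I would first take hand loading out of the timing, then automate flame detection. Placing a sample under a live heater can easily vary by a few tenths of a second, which is a large share of 1.5 s. Load behind a reflective shutter, with a locating stop to fix position and height, and let a switch on the shutter start the clock. Open it promptly so the sample does not preheat.

To stop the clock, aim a photodiode just above the sample, shielded from the heater and any pilot, and log it with the switch at 100 Hz or more. A script that detects brightness in that part of the video is a good alternative if you would rather avoid wiring, and you can try it on last year's footage. Check either against about 50 manually scored runs, and keep filming so you can review odd results.

Next, try reducing the heat until your fastest cultivar takes about 5 s. Longer times make the remaining timing error matter less and usually spread the cultivars out, for only seconds more per run. Confirm that the slowest still ignites reliably, and run several old cultivars at both settings to link the two years.

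Prepare samples in batches, with the same mass, depth and plant part, and keep them sealed until use. With three or four identical holders, one can be filled while another runs and the rest cool. Standardise watering, and run a reference material at the start and end of each session.

Before the season, test a fast, a middling and a slow cultivar fifteen times each under both routines. Replication scales with the square of the scatter, so cutting relative scatter by a third lets seven runs do the work of fifteen. If it barely falls, the variation is mostly in the plants. In that case, screen everything with five runs from separate plants, and save the full fifteen for cultivars near your selection cutoff.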